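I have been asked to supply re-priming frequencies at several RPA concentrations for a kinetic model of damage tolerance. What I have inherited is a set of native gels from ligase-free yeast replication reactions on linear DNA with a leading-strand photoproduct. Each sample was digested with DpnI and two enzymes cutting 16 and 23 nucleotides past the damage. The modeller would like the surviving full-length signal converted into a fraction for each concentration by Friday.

I cannot fit these intensities yet, because lagging-strand daughters may survive both cuts and distort the RPA trend. Cutting far downstream would not expose them, as they are duplex there too. I need sites near 20, 50 and 85 nucleotides, since genuine gaps can reach farther. At each concentration I will add the enzymes cumulatively and run native, then denaturing, gels. That spacing is only a qualitative lead from one system. I will use the smallest common window leaving stalled and restart strands without Okazaki fragments, and report lower bounds.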